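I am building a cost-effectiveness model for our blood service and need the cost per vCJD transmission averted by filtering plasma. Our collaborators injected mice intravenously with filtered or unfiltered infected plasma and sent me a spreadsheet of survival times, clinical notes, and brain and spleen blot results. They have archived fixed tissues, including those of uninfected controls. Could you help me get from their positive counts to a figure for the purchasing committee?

Revisit those counts first, because they may overstate protection. Plasma recipients can have prion deposits only in the cord, or transmissible illness without detectable abnormal prion protein. Request spinal immunohistochemistry and blinded lesion scoring for every mouse, including healthy survivors. Otherwise negative animals without cord histology are indeterminate.

Estimate efficacy, 1 − (filtered/unfiltered attack rate), from blots, then including specific deposits, then including unexplained neurological signs or excess lesions. For each estimate, divide programme cost by (expected transmissions without filtering × efficacy), carrying through confidence intervals. Present all three as scenarios, since these forms are unconfirmed in humans.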